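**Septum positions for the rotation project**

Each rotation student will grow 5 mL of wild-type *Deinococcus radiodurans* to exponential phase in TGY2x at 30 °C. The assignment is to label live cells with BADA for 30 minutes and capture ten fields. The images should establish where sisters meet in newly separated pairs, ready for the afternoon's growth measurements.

1. Get out Nile Red as well as BADA. The green label can leave the partition between sisters invisible, although that wall subsequently grows.
2. Begin with 31 µM BADA, agitating at 30 °C, to mark the outer wall.
3. After 15 minutes, bring Nile Red to 15 µM and allow 15 minutes more. It stains membranes, exposing the hidden partitions.
4. Wash with medium and capture your fields immediately, before growth changes the pattern.
5. Display red by itself, because its noisier signal is easily overlooked in an overlay. Record septum positions from that image.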